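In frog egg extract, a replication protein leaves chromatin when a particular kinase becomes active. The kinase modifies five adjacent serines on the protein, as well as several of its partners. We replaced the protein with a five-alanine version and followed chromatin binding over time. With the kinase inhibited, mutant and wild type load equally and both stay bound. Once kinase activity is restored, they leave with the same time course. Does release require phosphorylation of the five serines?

The usual approach is to read normal release of a full alanine mutant as showing that the sites are dispensable. Its flaw is that the substitutions can weaken binding, so that leakage stands in for regulated release. In that case, only a partial mutant may reveal the block.

To see whether this applies, consider how the time course arises. With first-order loss and no reloading, the bound signal is B(t) = B(0) × exp(−kt). The rate k is the sum of a leak, L, and a kinase-driven rate, R. Equal values of k could therefore conceal a higher L and a lower R.

The inhibited samples separate these terms because they measure L alone. Both proteins stay bound, so L is near zero for each. Fit the curves and calculate R = k(active) − k(inhibited). Matching time courses then mean matching values of R.

The ordinary conclusion holds, and no subset panel is needed. These five serines are not required for release in this extract. Look next at the kinase's other targets, including the partner proteins.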